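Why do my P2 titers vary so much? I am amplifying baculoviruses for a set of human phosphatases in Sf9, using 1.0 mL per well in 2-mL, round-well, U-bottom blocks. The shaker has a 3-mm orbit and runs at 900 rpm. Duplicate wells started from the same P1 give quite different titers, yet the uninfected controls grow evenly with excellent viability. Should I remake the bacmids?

Your only evidence for 900 rpm comes from uninfected cells. Infection swells Sf9, and sinking speed follows diameter squared, so a cell 25% wider falls about 1.6 times faster. Your producers may be settling while the controls stay suspended. Repeat the amplification at 1,200 rpm, and resist slowing down for fear of shear. That figure rests on one laboratory's experience, so check it once the cells swell. Immediately after stopping, count the upper liquid, then resuspend and recount. A rise indicates settling. Exclude that before remaking any bacmids.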